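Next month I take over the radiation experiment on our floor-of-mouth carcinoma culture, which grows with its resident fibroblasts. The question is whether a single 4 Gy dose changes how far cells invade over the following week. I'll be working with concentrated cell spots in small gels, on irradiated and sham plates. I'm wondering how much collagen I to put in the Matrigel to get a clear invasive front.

Counting the days answers this for me. I need seven, and small collagen-enriched gels seeded densely with this sort of culture pull in and break down at about five. A contracted spot on the irradiated plate would look just like successful treatment. I can't pick a reliably low dose either, as none has been worked out.

So the amount is zero, and my invasive front will come from the medium. Half will be complete Endothelial Cell Growth Medium 2. The other half will be DMEM/F12 with 10% serum, conditioned beforehand by cancer-associated fibroblasts. I mustn't fall back on routine serum medium, or even the shams will remain small and non-invasive.

For the gels, I'll pipette 30 µL of 4 mg/mL pure Matrigel into 96-well imaging plates, wait two hours, and lay 5,000 cells on one point of each surface. Fed with the mixture, surface spots invade and their gels hold for a week. I'll start conditioning medium now, irradiate on seeding day, and measure both plates seven days later.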